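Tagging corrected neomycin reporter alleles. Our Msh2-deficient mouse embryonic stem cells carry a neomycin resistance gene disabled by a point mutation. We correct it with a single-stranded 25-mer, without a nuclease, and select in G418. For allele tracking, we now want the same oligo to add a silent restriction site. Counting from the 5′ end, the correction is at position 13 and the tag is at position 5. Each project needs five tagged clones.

Order the oligo with phosphorothioates at linkages 5–6, 6–7 and 7–8, immediately 3′ of the tag.

1. Check those positions on the order form. An endonuclease apparently removes the annealed oligo's first six to eight bases, and any cut between tag and correction discards the tag. Expect around nine in ten colonies to keep it with adjacent protection, about half with a block further inward, and around one in ten with end protection or none.
2. Make position 13 a locked nucleic acid, keep the tag as ordinary DNA, and leave the other linkages as phosphodiesters. Adding a 5′ cap can raise colony numbers but barely changes the tagged fraction.
3. Pilot an unprotected oligo alongside, because these expectations come from a single locus. Compare resistant colonies per cell multiplied by the tagged fraction.
4. Plate generously, since the tag's mismatch lowers yield.
5. Sequence ten colonies and keep spares. This gives five tagged clones with 95% probability if retention is at least 70%.
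6. Stay with repair-deficient cells, because active mismatch repair usually removes both changes.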